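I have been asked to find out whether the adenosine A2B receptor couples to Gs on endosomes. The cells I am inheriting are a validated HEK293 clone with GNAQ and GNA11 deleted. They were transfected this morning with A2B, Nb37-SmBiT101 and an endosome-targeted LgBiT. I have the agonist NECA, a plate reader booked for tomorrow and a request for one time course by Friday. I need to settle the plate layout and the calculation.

The step that matters most is running vehicle wells alongside the NECA wells, because luminescence drifts as the substrate is consumed and I need to separate recruitment from that drift.

Do I need any other treatment? Nb37 also reports a Gq/11-dependent signal when a receptor activates both families. For A2B at endosomes in ordinary HEK293 cells, that can be most of the response. In those cells I would pretreat with 1 µM YM-254890 for 30 minutes, leave it in and measure what remained. But GNAQ and GNA11 encode Gαq and Gα11, and this clone has neither. That component cannot arise, so the usual agonist and vehicle comparison will do.

1. About 24 hours after transfection, I will wash and lift the cells, then pellet them at 500 × g for 3 minutes.
2. I will resuspend them in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, with 5 µM coelenterazine-h.
3. I will put 100 µL in each well of a white plate and incubate it for 30 minutes at 37°C.
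4. I will collect a 5-minute baseline, reading every 30 seconds.
5. I will add NECA or matched vehicle to replicate wells and read for another 30 minutes.
6. I will divide each well's luminescence, L, by its own mean baseline, L₀. At every time point I will calculate ΔLum = mean(L/L₀, NECA) − mean(L/L₀, vehicle).
7. I will look over the whole trace before reducing it to a peak or an area.

If NECA gives a reproducible rise above vehicle, I will report it as endosomal Gs coupling by overexpressed A2B in this clone.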